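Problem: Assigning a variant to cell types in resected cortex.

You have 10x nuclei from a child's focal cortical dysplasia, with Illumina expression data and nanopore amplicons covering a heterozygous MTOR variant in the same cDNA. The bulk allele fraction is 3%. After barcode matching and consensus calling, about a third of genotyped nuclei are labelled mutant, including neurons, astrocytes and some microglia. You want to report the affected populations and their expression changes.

A well-supported nanopore molecule with a valid barcode can still be spurious. Your bulk value predicts only about 3% to 6% mutant calls.

Genotype again, requiring each barcode and UMI pair to be present among the Illumina MTOR reads. Report affected populations from these strict calls only, leaving sparse ones undecided. Keep the original calls solely for expression comparisons within those populations, and verify that strict calls point the same way. If mutant microglia persist, examine DNA, preferably from single nuclei, before discarding them, because laboratories disagree about whether microglia carry such variants.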